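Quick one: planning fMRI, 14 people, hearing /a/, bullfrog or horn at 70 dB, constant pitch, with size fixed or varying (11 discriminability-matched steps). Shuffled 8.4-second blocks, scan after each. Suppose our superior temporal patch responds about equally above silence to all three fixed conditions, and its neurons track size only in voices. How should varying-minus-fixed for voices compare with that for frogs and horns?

In a fixed block, the same size repeatedly drives the same neurons, which adapt. Varying the size recruits fresh size-tuned neurons and releases that adaptation, raising the summed response. If the patch tracks size only in voices, this release should occur for /a/, while frogs and horns should adapt similarly whether or not their size changes.

Voices might simply drive the patch harder, so that a common proportional increase looks larger for them. To produce even a twofold difference that way, the fixed voice response would need to be about twice the others. The three fixed responses are stipulated to be about equal above silence, leaving little room for this explanation.

Size changes also alter the spectrum and can attract attention, which could raise the response to any varying block. That would erase the predicted ordering only if it substantially favoured frogs and horns. With discriminability matched and level and pitch held constant, any such contribution should be modest and broadly shared.

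Varying-minus-fixed should therefore be positive for voices and larger than for frogs or horns, whose differences should be near zero or share a small positive offset. A scan after each 8.4-second block is suitably timed to capture this, given the haemodynamic lag. The relevant test is the source-by-size-variation interaction, comparing the voice difference with the mean of the other two.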